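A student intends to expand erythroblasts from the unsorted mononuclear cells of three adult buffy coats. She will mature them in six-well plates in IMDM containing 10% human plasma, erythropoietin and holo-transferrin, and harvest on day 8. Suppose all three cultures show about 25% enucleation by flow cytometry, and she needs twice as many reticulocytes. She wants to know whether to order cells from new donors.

Does 25% indicate poor donors? No, it is typical of IMDM on day 8, even with plasma. Human plasma-like medium (HPLM) gives over half, plus more cells.

How can she check? She should divide one batch between IMDM and HPLM with identical supplements, density and feeding, then compare cell count multiplied by enucleated fraction.

What should she harvest from? Once her other donors confirm the gain, she should use HPLM with 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, refreshed on days 3 and 6.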